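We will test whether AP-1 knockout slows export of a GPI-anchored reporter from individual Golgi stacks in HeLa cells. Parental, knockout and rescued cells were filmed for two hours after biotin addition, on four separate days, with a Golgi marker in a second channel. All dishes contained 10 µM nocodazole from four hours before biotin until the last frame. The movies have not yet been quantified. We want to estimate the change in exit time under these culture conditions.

Golgi fluorescence decay can understate a sorting defect when microtubule-dependent tubules carry cargo away despite the loss of AP-1. That route needs microtubules, and these were depolymerized in every dish before release. The ordinary comparison of decay curves therefore answers our question, and we will proceed with it.

1. We will code the files so that the analyst does not know the genotype. Cells that divide, die or drift out of focus will be excluded by the same rules in every group.

2. We will mask all stacks in every frame using the Golgi marker, because a mask drawn from the cargo would shrink as the cargo left.

3. We will subtract background, correct for photobleaching, sum the reporter signal within the mask, and normalize each cell's trace to its peak.

4. We will measure time to peak separately. Late arrival from the endoplasmic reticulum can resemble slow exit, so any difference will be reported alongside the exit estimate.

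5. We will fit each trace from its peak to F(t) = A·exp(−t/τ) + C, where τ is the exit time constant and C is the plateau, and inspect the residuals. For cells with no decline, we will report the fraction retained at two hours.

6. We will take the median τ for each line on each day and calculate τ(knockout)/τ(parental) and τ(rescued)/τ(parental). We will average the log ratios across days and convert the mean and its 95% confidence interval back to ratios. The day is the independent replicate.

7. We will interpret a knockout ratio above one, reversed by rescue, as a contribution of AP-1 to export from these stacks. A ratio near one with a narrow interval will mean that AP-1 has little effect on exit speed here.

The report will state the culture conditions and describe the result as microtubule-independent export, which is what the study set out to measure.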